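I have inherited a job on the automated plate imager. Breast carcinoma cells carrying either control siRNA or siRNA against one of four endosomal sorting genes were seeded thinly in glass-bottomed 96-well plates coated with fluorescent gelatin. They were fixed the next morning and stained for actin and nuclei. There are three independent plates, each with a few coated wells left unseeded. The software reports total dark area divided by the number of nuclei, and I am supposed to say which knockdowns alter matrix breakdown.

That output worries me. Sorting genes could affect protease released on vesicles, which digests gelatin far from any cell. Such damage can shift much more than damage underneath, and one total would dilute the shift.

So I need a filled actin mask, with every spot labelled inside or outside. Per well, I will calculate the percentage of cells with spots beneath them, inside spots per degrading cell, and outside spots ÷ (field area − mask area). I will fix one threshold and size limit against blind hand counts, making sure tiny spots survive. The unseeded wells give my false-spot rate, since gaps between cells may be truly digested.

Did any knockdown reduce cell numbers? Dividing by free area will not correct for that, so densities must match.

Could outside spots be footprints? I should film each condition on this same coating, every 10 minutes for 16 hours. If the spottier condition is no faster, extra travel is unlikely to explain it. Before writing "secretion", I still want the protease detected in medium and pelleted vesicles, and the spots lost upon its depletion.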